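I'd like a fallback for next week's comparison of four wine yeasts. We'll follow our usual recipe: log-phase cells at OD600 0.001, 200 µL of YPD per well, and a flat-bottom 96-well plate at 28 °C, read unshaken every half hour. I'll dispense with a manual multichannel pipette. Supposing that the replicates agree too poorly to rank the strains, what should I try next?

Notice that your recipe lets a small population settle, then judges it through a narrow window. Growth from widely spaced starting points is patchy, and a narrow window catches a different share of the patches every time, however accurately the samples were prepared.

At 0.001, your yeast may well form separate microcolonies, with more under the beam in some wells than in others. That would blur the ranking, and a better pipette wouldn't sharpen it.

Before blaming dispensing or evaporation, look at the well bottoms after about a day. Discrete colonies mean that you need more cells, because repeatable static curves depend on a continuous lawn. Go up tenfold to OD600 0.01, as measured in a standard spectrophotometer, still in 200 µL. Resist turning on the shaker, which can clump the cells. Bracket the new density with 0.005 and 0.02, give each at least four wells, and keep the lowest that yields even coverage and matching curves.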